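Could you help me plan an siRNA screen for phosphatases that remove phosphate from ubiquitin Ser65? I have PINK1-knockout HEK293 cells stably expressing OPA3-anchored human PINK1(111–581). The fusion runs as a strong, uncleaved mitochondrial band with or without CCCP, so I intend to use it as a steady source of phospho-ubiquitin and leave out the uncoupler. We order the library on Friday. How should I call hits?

Hold the order until you know that these cells make phospho-ubiquitin. I would expect little or none, even with CCCP. Activation appears to need engagement with the TOM import complex, which your anchor bypasses. Real phosphatases could then score negative because they have nothing to remove. Reports that such fusions recruit Parkin do not establish measurable phosphorylation.

First, build an HSP60 presequence fusion of the identical fragment. Keep everything from Ile111 onward, because the predicted helix there packs against the C-terminal extension and supports activation.

Next, compare both fusions with wild type and kinase-inactive D384A at controlled expression, after three hours of vehicle or 10 µM CCCP. Verify OPA1 cleavage. Measure mitochondrial PINK1, phospho-Ser228 and phospho-Ser65 ubiquitin, normalizing each to a mitochondrial loading control and then to depolarized wild type.

Other groups have had mixed results with anchors, so this check matters. If yours gives a signal, titrate expression and compare phosphorylation with Parkin recruitment. Otherwise, screen depolarized cells expressing wild type, and call hits where phospho-ubiquitin reproducibly exceeds nontargeting controls without extra PINK1.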